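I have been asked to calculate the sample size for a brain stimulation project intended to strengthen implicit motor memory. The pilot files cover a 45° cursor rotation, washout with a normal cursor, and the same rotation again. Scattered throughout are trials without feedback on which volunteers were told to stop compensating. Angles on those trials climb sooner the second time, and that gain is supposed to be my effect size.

I can't base recruitment on that gain yet. It roughly equals the implicit change plus a leaked fraction of the extra aiming, and people aim far more early in relearning. Implicit adaptation could even have fallen.

I'll request a new pilot with aim reported before every reach in both exposures, calculate hand angle minus aim, and check it against ten closing no-feedback cycles aimed at the target. Since washout feedback itself weakens later adaptation, I also need first-time learners given equal normal-cursor practice. The effect size should come from those comparisons.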